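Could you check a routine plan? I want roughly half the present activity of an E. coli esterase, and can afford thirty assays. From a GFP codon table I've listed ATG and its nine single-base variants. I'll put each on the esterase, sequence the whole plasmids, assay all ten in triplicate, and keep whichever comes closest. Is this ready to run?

Stray cloning mutations would be most people's concern, but your sequencing covers them. I paused instead at the table, since a scale made for one subject can misreport another, much as an NMR rule for neolignan isomers mislabels certain stilbene dimers in a different solvent. Start codons can change severalfold in strength, and in rank, between genes, so one normally randomizes and screens on the target.

The trouble arises when the reporter's values pick the winner. In your plan, esterase activity picks it, and you haven't dropped any of ATG's neighbours for looking weak on GFP. With few assays available, those ten, ranked on your own gene, are a reasonable set. Order the primers and run it as written.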